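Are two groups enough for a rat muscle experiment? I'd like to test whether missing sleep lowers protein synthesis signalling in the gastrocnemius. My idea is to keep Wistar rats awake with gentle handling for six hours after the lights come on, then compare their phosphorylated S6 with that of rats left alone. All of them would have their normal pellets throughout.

That depends on what happens to their eating and weight, because S6 phosphorylation responds to nutrition. In one lab's young male mice, this schedule can leave animals some 5% lighter than normal with little extra eating. Other labs' results differ, and intake can more than double, so check for both in rats.

Measure pellets consumed, allowing for crumbs, and end-of-session weight on two baseline days and a pilot day, including in controls. If nothing changes, two groups will do. If the rats overeat, cap them at control intake and reweigh. If they lose weight, try adding undisturbed rats fasted to that same loss, and monitor their sleep. Take muscle before catch-up feeding. This control isn't validated, but a similar S6 drop in fasted rats would suggest a metabolic contribution.

Why would weight fall beside a full hopper? Probably waking burns energy that goes unreplaced, though water and gut contents could explain much of the loss. The split is unsettled, and weighing won't resolve it. That makes a weight match approximate without changing your next move: run the pilot and let it set your groups.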